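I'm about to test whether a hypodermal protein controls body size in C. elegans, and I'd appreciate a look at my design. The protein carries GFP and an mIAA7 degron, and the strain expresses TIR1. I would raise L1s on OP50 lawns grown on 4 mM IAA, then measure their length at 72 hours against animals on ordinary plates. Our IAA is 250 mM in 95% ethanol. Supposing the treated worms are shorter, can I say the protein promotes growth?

Not from that design, because short worms might have had less to eat. At your dose, OP50 makes a poorer lawn with ethanol-dissolved IAA than with K-NAA, the potassium salt of naphthaleneacetic acid dissolved in water. Ordinary NAA from ethanol shares the drawback. Here is how I would proceed.

Make 1 mM K-NAA your starting condition. Prepare it at 250 mM in water, refrigerate it at 4°C, and use 4 mL per liter of agar cooled to roughly 50°C. Your ordinary plates are the right control for these.

Next, measure length in a small pilot on both K-NAA and IAA, with untagged worms in every condition. One auxin can reveal a phenotype that the other misses, and neither is dependably better. This matters most if length barely changes.

Give each IAA dose its own ethanol control. The final percentage is 95 times the plate concentration divided by 250, which comes to 0.38% for 1 mM and 1.52% for 4 mM.

During the pilot, image hypodermal GFP before exposure and after 30, 60 and 120 minutes. Divide each background-corrected value by the mean for untreated worms. Only inadequate loss should push you to a higher dose; 4 mM K-NAA takes 16 mL of stock per liter.

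Check untreated worms with and without TIR1 as well. With mIAA7, the receptor alone can remove up to about 70% of some targets, so your reference animals may already be affected.

You can still use high-dose IAA if it shows the phenotype better and food is equal. Check that by seeding plain, ethanol-only and IAA plates alike. Equal amounts of concentrated bacteria are the first thing to try for uneven lawns.

Pour the 1 mM pilot now, and credit the protein only with shortening that exceeds any seen in equally fed, untagged worms.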